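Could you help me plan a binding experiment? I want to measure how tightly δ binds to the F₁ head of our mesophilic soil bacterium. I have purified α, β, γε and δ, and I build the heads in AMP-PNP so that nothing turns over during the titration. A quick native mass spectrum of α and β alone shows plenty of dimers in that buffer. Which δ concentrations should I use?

Before choosing concentrations, establish that δ has something to bind. It appears to need a complete ring, and AMP-PNP can leave you with only α₂β₂γε. Your dimers cannot settle this, because adding the third αβ pair seems more demanding than the earlier steps. A flat titration could then be mistaken for weak affinity.

Mix α, β and γε at 3:3:1 with 2 mM MgCl₂. Give separate portions 2 mM ATP, ADP, ATPγS or AMP-PNP, leave one without nucleotide, and incubate for an hour at 4 °C. Record gentle spectra at identical settings, keeping the nucleotide and magnesium in the ammonium acetate.

Look in each for M(γε) + 3[M(α) + M(β)], counting tags and allowing for loss of ε. Its absence means something only if the ATP sample shows it, and should be cross-checked by size exclusion.

If ADP gives full rings, titrate δ in ADP, which also avoids turnover. ATPγS is another candidate. Findings on AMP-PNP vary between laboratories, so let these five samples decide for your enzyme.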